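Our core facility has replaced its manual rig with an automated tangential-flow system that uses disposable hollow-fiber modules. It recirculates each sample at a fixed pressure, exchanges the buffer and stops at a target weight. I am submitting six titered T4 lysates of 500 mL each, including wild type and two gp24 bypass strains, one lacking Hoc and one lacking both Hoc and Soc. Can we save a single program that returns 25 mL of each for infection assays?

The customary approach is to validate one program on wild type, but steady pressure and a correct final weight say nothing about mutant survival. Both bypass strains lack Hoc as well as gp24, a combination that can lose infectivity during pumped filtration even though losing Hoc alone usually matters little.

Assign those two to low-pressure size exclusion on Sepharose 4B in the final buffer. Collect the void peak and process only what the assays require, allowing for dilution. Keep them cool, especially the strain without Soc.

The evidence comes from a single setup, so qualify your instrument strain by strain. Withhold most of each lysate and run a portion beside wild type, matching the full program's pressure, flow and pump passes. Let another portion stand unpumped in final buffer. That day, titer the feed, exchanged sample, concentrate and permeate in replicate.

The recovered fraction is (product titer × product volume)/(feed titer × feed volume). With your twentyfold volume reduction, even a doubled titer would mean only 10% recovery. Approve the program for a strain only after repeat runs meet your needs.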